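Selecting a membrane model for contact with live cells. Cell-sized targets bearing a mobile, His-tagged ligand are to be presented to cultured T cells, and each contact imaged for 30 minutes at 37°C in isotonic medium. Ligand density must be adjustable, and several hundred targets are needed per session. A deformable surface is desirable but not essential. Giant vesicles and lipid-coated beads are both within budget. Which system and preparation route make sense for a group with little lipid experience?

I'd use bilayer-coated silica beads. They are uniform, survive washing in medium and give you millions of targets per preparation.

1. Mix DOPC with 2 to 5 mol% DGS-NTA(Ni) and 0.1 mol% lipid dye in chloroform. Dry under nitrogen, then vacuum for an hour.
2. Hydrate to 1 mg/ml in HEPES-buffered saline and extrude through 100 nm pores, or sonicate until nearly clear.
3. Incubate washed 5 µm silica beads with excess liposomes for 30 minutes. Wash three times, keeping them submerged because air destroys the bilayer.
4. Block with 1% BSA, incubate with ligand for 45 minutes and wash. Titrate from about 1 to 100 nM, measuring density by flow cytometry against calibration beads.
5. Add roughly one bead per cell in warm imaging medium.

Use a His10 or His12 tag if possible, and image in HEPES saline with glucose, calcium and magnesium, since serum and histidine promote ligand loss. Confirm mobility once by photobleaching labeled ligand, and include ligand-free beads as a control.

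If deformation becomes important, switch to giant vesicles swollen on PVA in isotonic buffer, accepting more variable sizes and greater fragility.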